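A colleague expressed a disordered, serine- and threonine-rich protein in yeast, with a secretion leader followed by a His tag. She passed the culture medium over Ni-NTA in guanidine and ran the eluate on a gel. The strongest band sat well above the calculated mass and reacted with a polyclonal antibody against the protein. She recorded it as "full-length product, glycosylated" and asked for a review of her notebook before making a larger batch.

The notebook does not yet support "full-length." Yeast proteases cut exposed chains, and O-mannosylation can slow a fragment so much that it runs above the mass of the whole polypeptide. The antibody may recognize that fragment. Nickel capture does not settle the matter, because tagless pieces can copurify even in guanidine, probably through native histidine clusters.

Before scaling up, she should mark the lysines, arginines, likely glycosylated stretches and clustered histidines. If one cut can separate the tag from both the glycans and a cluster, a tagless fragment is a leading candidate.

The decisive work is to establish both ends. She should obtain Edman reads from every major band, including the highest, and compare anti-His and anti-target blots, ideally also with a construct tagged at the C-terminus. A stained gel may reveal a small released piece that escapes blotting. Counting residues from each observed start to the construct's end and multiplying by 110 Da gives an approximate ceiling on polypeptide mass.

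For now, her entry should give the apparent mass and antibody reactivity, followed by "may be truncated."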